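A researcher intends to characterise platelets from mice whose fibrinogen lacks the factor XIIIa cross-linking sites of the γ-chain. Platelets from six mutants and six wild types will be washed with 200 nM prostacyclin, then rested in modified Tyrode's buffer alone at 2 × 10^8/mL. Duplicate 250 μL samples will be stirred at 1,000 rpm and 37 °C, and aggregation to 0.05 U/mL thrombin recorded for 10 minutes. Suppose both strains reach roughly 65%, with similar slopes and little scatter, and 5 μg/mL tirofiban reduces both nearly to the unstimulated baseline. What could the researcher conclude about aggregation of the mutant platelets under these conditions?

I'll start with the washing, because it removes plasma fibrinogen, and I wonder whether it removes the mutation from the experiment too. Thrombin, though, releases α-granule fibrinogen, which these platelets acquired from the mouse's own plasma. The buffer supplies no normal fibrinogen to mask a defect, so the mutants are working with their own protein. That matters because the cross-linking sites lie beside and partly within the γ-chain sequence that binds αIIbβ3. Secreted von Willebrand factor and fibronectin can also bridge platelets, and could hide a modest binding defect. That limits what I can say about fibrinogen affinity, but the aggregation measurement still holds.

Next I consider prostacyclin, which could suppress both strains if it lingered. It hydrolyses within minutes at physiological pH, the platelets rest in buffer without it, and 65% aggregation shows they have recovered well.

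Could thrombin be making fibrin that traps platelets, or could stirring clump or lyse them, changing light transmission regardless of receptor function? There is little fibrinogen available in a washed suspension, and either artefact would have to supply much of the signal to matter. Tirofiban brings the trace nearly to baseline, so neither does. It is less potent on mouse than human platelets, but roughly 10 μM is a generous concentration and evidently works. The thrombin dose is modest, and although final aggregation may be approaching its plateau, the matching slopes and small scatter also argue against a sizeable hidden defect.

I would conclude that washed mutant platelets aggregate normally to 0.05 U/mL thrombin, in both rate and extent, through an αIIbβ3-dependent mechanism. The γ-chain cross-linking sites are not required for that response under these conditions. I wouldn't extend the finding to other agonists, clot retraction or thrombus stability under flow, which this assay doesn't measure.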